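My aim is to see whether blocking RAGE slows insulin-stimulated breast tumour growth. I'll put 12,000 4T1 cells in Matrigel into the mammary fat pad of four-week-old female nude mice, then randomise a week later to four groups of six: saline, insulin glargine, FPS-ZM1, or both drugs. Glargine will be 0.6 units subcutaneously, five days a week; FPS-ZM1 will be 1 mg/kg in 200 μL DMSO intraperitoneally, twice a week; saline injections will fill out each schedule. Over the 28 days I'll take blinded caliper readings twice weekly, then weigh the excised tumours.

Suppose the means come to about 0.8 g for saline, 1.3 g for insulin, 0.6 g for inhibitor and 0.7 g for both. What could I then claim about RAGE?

The ingredient that worries me most is the DMSO. As written, 200 μL is about 220 mg, which in a mouse of roughly 15 to 20 g is 11 to 15 g/kg. That is around the acute intraperitoneal lethal range, and you would give it twice weekly. Expect peritoneal injury, reduced feeding, weight loss and possibly deaths. Only the inhibitor groups receive it, because the others get saline, so solvent and RAGE blockade are completely confounded. Toxicity would need to reduce tumour mass by only about 25 to 45% to produce your numbers, which is entirely plausible. FPS-ZM1 itself, at 1 mg/kg, is a much smaller concern.

The glargine compounds this. Your dose is roughly 30 to 40 units/kg, enough to risk hypoglycaemia, especially in mice that are eating poorly. The combination group could therefore be the sickest. Insulin adding 0.5 g alone but only 0.1 g with inhibitor could then arise without any involvement of RAGE.

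You could claim nothing specific about RAGE from those means, only that the FPS-ZM1 and DMSO preparation reduced growth, and the mice may well not reach day 28. Please reformulate before starting. Each mouse needs only about 20 μg of drug, so dilute a concentrated stock to a few percent DMSO, confirm that it stays dissolved, and give the identical vehicle to both other groups. Pilot the glargine dose with glucose and weight monitoring. If the interaction persists in healthy mice, it would support a role for RAGE in insulin-stimulated growth.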